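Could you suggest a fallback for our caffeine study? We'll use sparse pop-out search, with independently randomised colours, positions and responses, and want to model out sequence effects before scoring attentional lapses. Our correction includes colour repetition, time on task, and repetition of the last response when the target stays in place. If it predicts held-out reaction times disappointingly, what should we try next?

Look at what the correction fixes at zero. It takes a restriction that suits the shortest delay and allows nothing outside it. Whenever an aftereffect has a different reach at longer delays, a model like that leaves orderly variation in its residuals.

Yours assumes that a response matters for one trial, in one place. Priming can indeed look entirely position-specific at lag one, yet show up at other positions from lag two onwards. This has only modest support and no agreed explanation, so it may not account for a poor fit. But you could be counting some history-related slowing as lapses, and adding older lags at the same position alone would leave part of it behind.

Return to the complete logs and code about eight lags before exclusions. Fit response matches, position relations, their interactions and colour matches jointly, and examine the different-position benefit separately for lag one and a preselected older window. Then try three corrections with decaying memory: one graded by distance, one strictly local and one indifferent to position. Compare AIC, and adopt the winner only after checking its lag profile and its predictions on held-out blocks, where you should expect a smaller gain.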